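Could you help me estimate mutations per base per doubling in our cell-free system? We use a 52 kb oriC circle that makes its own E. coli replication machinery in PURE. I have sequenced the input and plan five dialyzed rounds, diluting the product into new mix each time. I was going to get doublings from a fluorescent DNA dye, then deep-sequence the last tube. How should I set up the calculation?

A quick estimate could count fast-replicating deletion circles as genome doublings, corrupting your denominator. These probably form through breakage and religation, and curbing their formation can spare you droplets. From round one, include 8% (w/v) dextran 200,000 inside and outside the membrane. Evidence is limited, so compare gels with a dextran-free series for at least three rounds. Calculate doublings by summing log2(full-length supercoiled output/input). If smaller bands stay absent, divide the background-corrected mutation frequency per base by that sum, treating origin mutations separately because selection can spread them.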